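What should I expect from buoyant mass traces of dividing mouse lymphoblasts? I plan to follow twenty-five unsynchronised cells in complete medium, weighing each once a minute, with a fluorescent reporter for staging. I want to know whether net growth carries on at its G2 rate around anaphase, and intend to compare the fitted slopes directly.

Best answer: The usual worry is that drug-induced arrest suppresses growth, but your cells are unsynchronised. A subtler issue is that weight sums several processes, so one can be credited with another's contribution. In gut fermentation experiments, for instance, acid arriving with the food gets mistaken for acid made by bacteria.

For mitotic cells, that mistake requires swelling to be behind the feature you're interpreting. Just after entry it can be, probably because solutes come in with the water, and the faster gain then passes for extra biosynthesis.

You're looking around anaphase, though. In these cells the slowdown there persists when swelling is inhibited, so swelling doesn't explain it. Expect net accumulation to fall to nearly zero. Use your untreated cells, fit short sliding windows of 4–10 minutes, divide by mean mass, and compare with late G2. You can report the dip as a pause in net mass accumulation.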